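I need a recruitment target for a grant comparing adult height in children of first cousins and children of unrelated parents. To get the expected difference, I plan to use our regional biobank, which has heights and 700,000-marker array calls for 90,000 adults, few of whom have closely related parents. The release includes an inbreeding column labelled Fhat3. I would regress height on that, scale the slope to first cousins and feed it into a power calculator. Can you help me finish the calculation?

A target based on that column could be several times too large. Fhat3, or F_UNI, includes chance homozygosity at common markers, which says little about the apparently rare recessives involved. Its slope shrinks by a factor of roughly var(F_ROH)/var(F_UNI), where F_ROH is the genome fraction in long runs of homozygosity. Halving the expected difference would quadruple your recruitment.

1. Within each ancestry, retain unimputed, unpruned autosomal SNPs with minor allele frequency of at least 5%, allowing 3% missingness per SNP and person.
2. Use `--homozyg --homozyg-kb 1500 --homozyg-snp 50` in PLINK, and divide individual kilobase totals by 3,000,000.
3. Model height on this F_ROH, age, sex and at least ten principal components. Your expected difference, d, is 0.0625 times the slope.
4. For 80% power at two-sided 5% significance, recruit about 16 × (residual SD/d)² people per group.

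Repeat the calculation across the slope's confidence interval, which may be wide. Not every lab finds F_ROH superior, so verify that it outweighs Fhat3 in a joint regression before fixing the budget.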